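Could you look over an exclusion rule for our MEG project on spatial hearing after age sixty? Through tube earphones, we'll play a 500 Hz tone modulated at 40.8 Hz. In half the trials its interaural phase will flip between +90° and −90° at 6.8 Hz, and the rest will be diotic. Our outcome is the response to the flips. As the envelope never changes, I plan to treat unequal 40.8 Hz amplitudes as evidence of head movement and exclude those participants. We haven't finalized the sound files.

That rule could exclude people who sat perfectly still. In right-mastoid EEG from mostly older listeners, these flips make the 40.8 Hz response larger on average than the diotic one, even with the same envelope. With 81.6 Hz modulation there is no detectable difference.

Since the envelope response is only your quality check, regenerate the sounds at 81.6 Hz and leave the flips at 6.8 Hz.

MEG weights neural sources differently from EEG, so the pattern may not transfer intact. Interleave both conditions in a pilot, and first make sure that the 81.6 Hz response is well clear of the noise. Then compare conditions at 81.6 Hz and at the adjacent multiples of the flip rate, 74.8 and 88.4 Hz. Compare rejection rates and noise in the bins between those frequencies too, and read movement from the head-position coils.

If the pilot gives clear, matching responses, run the project at 81.6 Hz. Otherwise, drop the amplitude rule and base exclusions on noise, rejected trials and measured movement.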